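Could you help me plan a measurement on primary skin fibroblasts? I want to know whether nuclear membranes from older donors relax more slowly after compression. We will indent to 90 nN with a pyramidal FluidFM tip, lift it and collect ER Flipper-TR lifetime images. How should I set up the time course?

First establish which way lifetime moves on release. In HeLa, removing a pyramid after deep indentation sends it higher still. That isn't established for fibroblasts, so run a pilot with fixed hold time and retraction speed, imaging throughout the hold and immediately afterwards. For each cell, subtract the final loaded lifetime from the first released one, separately for ER, envelope and contact site. If the increase exceeds the hold's drift and scatter, study relaxation with sharpened cylinders, accepting greater nuclear deformation and easier puncture. If lifetime holds steady or drops, keep your tip.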